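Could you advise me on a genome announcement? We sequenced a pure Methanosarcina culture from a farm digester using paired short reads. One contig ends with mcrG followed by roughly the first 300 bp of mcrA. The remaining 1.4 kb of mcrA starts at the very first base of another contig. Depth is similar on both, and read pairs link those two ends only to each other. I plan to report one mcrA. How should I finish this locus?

Go ahead with one gene. A separate 1.4 kb mcrA suggests an extra copy in ANME-1 bins when it lies inside a contig, flanked by integrases. Yours starts at the contig boundary and supplies exactly what the other piece lacks, as expected of an ordinary assembly split. Join the ends, merging any assembler overlap, and remap the reads to confirm continuous coverage and an intact reading frame. Then reannotate the joined contig and report a single full-length mcrA in its operon.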